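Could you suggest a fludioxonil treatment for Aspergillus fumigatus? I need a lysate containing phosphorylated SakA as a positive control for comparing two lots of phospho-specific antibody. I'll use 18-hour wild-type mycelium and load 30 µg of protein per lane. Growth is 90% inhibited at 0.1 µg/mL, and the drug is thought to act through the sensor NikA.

Your readout can be reached by more than one route, which causes trouble when people try to assign credit to one of them. It is rather like the adhesion protein vinculin, which stays shut when one of its two internal contacts is weakened, making that contact seem unimportant. With fludioxonil, doses around 100 times the growth-inhibiting level partly bypass NikA by an unknown mechanism, so a sensor deletion understates the sensor's role.

But that error needs a claim about how the signal arose, and you are making none. Both antibody lots will see the same phosphorylated protein, whichever input produced it.

Go ahead with the customary 10 µg/mL for 15 minutes. Harvest quickly, freeze in liquid nitrogen, extract with phosphatase inhibitors, and test both lots on equal aliquots.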